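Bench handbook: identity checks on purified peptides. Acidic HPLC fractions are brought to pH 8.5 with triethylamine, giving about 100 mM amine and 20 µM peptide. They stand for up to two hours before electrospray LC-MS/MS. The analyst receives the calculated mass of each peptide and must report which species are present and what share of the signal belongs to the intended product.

1. Pretreat the base. Add n-propylamine at 7–9 mol% of the triethylamine and leave it for 20 minutes at room temperature before it meets peptide. This traps acetaldehyde, which otherwise can condense with N-termini. New bottles and distillation are unreliable protection.
2. Extract signals for both the intended mass and +26.016 Da, which is +13.008 in m/z at charge two. Looking only for the intended mass can overstate the unmodified share.
3. Fragment any candidate. Shifted b ions with unchanged y ions place the addition at the N-terminus, and accurate mass should match C₂H₂.
4. Run one peptide without triethylamine, with untreated base and with pretreated base. A reagent adduct should appear only with untreated base. Include an acetaldehyde-spiked aliquot to show that you can detect it.
5. Report the abundance you observe. Yields at millimolar amine concentrations are not established and may be small. Acidification may reverse some adduct, but it can survive LC-MS.
6. Consider another base for fractions destined for amine-reactive labeling, because n-propylamine competes for the label.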